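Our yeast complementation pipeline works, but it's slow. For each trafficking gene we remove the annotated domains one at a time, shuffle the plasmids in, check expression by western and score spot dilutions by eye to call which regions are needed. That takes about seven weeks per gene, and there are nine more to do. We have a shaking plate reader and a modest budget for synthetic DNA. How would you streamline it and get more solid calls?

I'd build all nine genes' constructs at once and replace spot scoring with growth curves, since batching should save the most time. Choose boundaries from AlphaFold models and conservation so that deletions leave neighbouring folds intact. Assemble by PCR and Gibson cloning in one CEN vector, with native promoters and a tag known to preserve function, then sequence whole plasmids. Save the synthesis budget for awkward constructs.

Transform and shuffle in 96-well format, three genes at a time, carrying three independent transformants per construct. Start 150 to 200 µl cultures at an OD600 of about 0.05 and read every 15 minutes for 24 to 48 hours, at both 30 and 37°C, since heat often exposes trafficking defects. Include wild type on every plate, plus empty vector where viable, and fill the edge wells with medium. Score failure to survive the shuffle separately.

Express maximum growth rate relative to wild type and set cutoffs beforehand, calibrating on a gene you've already finished. Blot only the constructs with impaired growth, because those are where poor expression could mislead you. Confirm key calls with a cargo-sorting assay, as growth can miss partial defects.

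Even a well-expressed deletion can disable a neighbouring segment. Before calling a region required, tile it and its flanks with 10 to 25 residue deletions (use surface point mutations within compact folds), and test whether a truncation lacking it complements. If a small deletion kills activity, especially between domains, try same-length scrambled or unrelated replacements in each assay. Rescue suggests the segment supplies spacing for that function.

For strains that clump, keep the spots and quantify photographs taken at fixed times.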